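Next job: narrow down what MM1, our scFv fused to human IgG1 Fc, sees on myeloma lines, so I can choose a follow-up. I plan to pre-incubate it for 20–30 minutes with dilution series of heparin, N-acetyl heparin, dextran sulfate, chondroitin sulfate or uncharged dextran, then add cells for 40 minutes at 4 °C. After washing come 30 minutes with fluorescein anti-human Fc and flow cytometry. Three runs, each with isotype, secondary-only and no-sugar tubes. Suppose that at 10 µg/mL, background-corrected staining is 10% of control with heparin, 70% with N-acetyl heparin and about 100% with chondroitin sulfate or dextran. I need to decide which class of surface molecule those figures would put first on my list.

A soluble sugar that resembles the cell-surface ligand occupies MM1's binding site, leaving less antibody to stain the cells. The best competitor therefore points to the kind of structure recognised. Heparin is essentially a highly sulfated relative of heparan sulfate. N-acetyl heparin keeps the backbone and O-sulfates but loses the N-sulfates, chondroitin sulfate has a different backbone and fewer sulfates, and dextran has no charge.

At 10 µg/mL, heparin inhibits by 90%, N-acetyl heparin by 30%, and the other two not at all. Binding therefore favours heavily sulfated, heparin-like chains, with N-sulfation contributing substantially.

Could this just reflect charge density? Chondroitin sulfate's failure shows that not every polyanion will do, and the dextran sulfate series will show how well dense sulfation works on an unrelated backbone. Even strong inhibition there would leave my ranking unchanged, because heparan sulfate carries the most heavily sulfated sugar domains on these cells, and its binding proteins often accept dextran sulfate too.

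Heparan sulfate proteoglycans go first on the list, with the epitope probably in the sulfated chains. Syndecan-1 (CD138) is the leading carrier, since it dominates this class on myeloma cells, although competition cannot identify a core protein. For the follow-up, I'll treat cells with heparinases I and III alongside mock and chondroitinase ABC digests, expecting only the heparinases to reduce staining markedly. Then I'll knock out syndecan-1 to see how much of the binding it carries.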